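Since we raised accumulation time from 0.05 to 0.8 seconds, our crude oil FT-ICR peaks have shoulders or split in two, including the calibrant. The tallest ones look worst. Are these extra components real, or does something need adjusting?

The splitting is almost certainly an artefact of overfilling the ICR cell. You are accumulating for sixteen times as long, and the resulting space charge shifts frequencies and disrupts the ion clouds during detection. Real extra components would not split the calibrant too, or consistently favour the tallest peaks.

Run the same solution at 0.05, 0.1, 0.2 and 0.4 seconds, watching the shape and mass error of the calibrant and tallest peaks. Choose a time comfortably below the first sign of distortion, probably 0.05 to 0.1 seconds, and recalibrate there. Recover sensitivity by co-adding 200 to 300 scans, as signal to noise grows with the square root of their number. For very weak species, accumulate longer within quadrupole windows of 50 to 100 m/z and stitch them together.

If splitting persists at low ion load, inspect the transient. A clipped start calls for lower receiver gain, while rapid decay calls for checking the vacuum, excitation and trapping voltages.

Reacquire the 0.8 second data, because recalibration cannot repair split peaks and they will generate false formulas. Crude oil does contain real doublets, notably at 3.4 mDa, but those keep their spacing as you reduce the load.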